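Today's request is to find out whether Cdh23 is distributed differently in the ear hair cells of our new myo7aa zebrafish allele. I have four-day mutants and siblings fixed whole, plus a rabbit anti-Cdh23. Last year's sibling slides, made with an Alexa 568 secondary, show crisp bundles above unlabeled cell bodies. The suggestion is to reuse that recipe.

That recipe cannot reveal a cell-body loss, because normal cell bodies are already blank. Mutant bundles may still collect enough Cdh23 to glow, and I would wrongly call the fish unchanged.

I should amplify. After washing off the primary, postfixing and reblocking, I'll apply biotinylated anti-rabbit (1:250, overnight, 4°C) and wash. Next come avidin and biotinylated peroxidase, each 1:100 in azide-free block, premixed for 20 minutes and applied for 25. After more washes, I'll develop in fluorescent tyramide (1:50 in prewarmed amplification buffer, 20 minutes), stop in cold Tris-saline with Tween, and image through whole cells.

I'll adjust conditions on wild type until cell bodies stand out, short of a plateau, then hold them fixed for mutants. Bundles get scored separately with the old stain. Cdh23-deficient larvae and a no-primary tube will tell me whether the new signal is real. Since deposition is nonlinear, I'll describe only relative differences. The evidence behind this is qualitative, which is another reason to view both stains side by side.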